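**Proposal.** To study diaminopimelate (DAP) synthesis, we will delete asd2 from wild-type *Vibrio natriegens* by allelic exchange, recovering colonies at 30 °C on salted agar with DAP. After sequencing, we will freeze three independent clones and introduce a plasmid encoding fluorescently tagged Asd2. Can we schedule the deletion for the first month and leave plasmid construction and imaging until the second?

**Review.** I paused over the interval between removing a biosynthetic gene and restoring it, since a nutrient can bridge such a gap only if it gets into the cell. DAP does not seem to bridge it in this species, possibly owing to poor transport. A strain losing its last asd gene should therefore receive the plasmid beforehand.

However, uptake matters only when internal production stops. You start from the wild type and leave asd1 intact, and that gene supports growth by itself without supplements. Your clones will make their own DAP throughout. The timetable is sound: delete, verify and freeze in the first month, and add the plasmid in the second.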